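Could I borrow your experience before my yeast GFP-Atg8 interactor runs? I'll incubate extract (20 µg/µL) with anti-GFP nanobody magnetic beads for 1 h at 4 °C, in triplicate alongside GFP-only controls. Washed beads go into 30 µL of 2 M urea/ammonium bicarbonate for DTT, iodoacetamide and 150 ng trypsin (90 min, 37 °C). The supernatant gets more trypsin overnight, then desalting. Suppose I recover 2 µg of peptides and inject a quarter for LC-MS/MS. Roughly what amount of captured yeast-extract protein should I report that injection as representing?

A quarter of 2 µg is 0.5 µg, but before calling that captured yeast protein, I need to ask what else was in the digest.

I start with trypsin. The first 150 ng could supply at most 7.5% of the recovered mass, or 15% with an equal second addition. Sequencing-grade trypsin digests itself only partly, so I expect a small contribution.

The nanobody concerns me more. A typical portion of beads carries roughly several micrograms of it or more, which rivals or exceeds the whole peptide yield. Here it is exposed to urea, DTT, iodoacetamide and trypsin along with the captured proteins. Covalent coupling retains only the peptides attached to the bead, so the others can enter the supernatant once cleaved. Its compact fold and the short digestion may protect some, but releasing just a fifth of 5 µg would account for half of the recovered material. I can't fix the fraction from these details, but I can't treat it as negligible. The GFP-only controls help identify specific interactors, yet they contain both nanobody and captured protein, so their yield isn't a suitable blank.

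I would therefore report about 0.5 µg of total peptides injected, corresponding to 25% of the on-bead digest and including nanobody and trypsin peptides. The extract-derived portion, comprising GFP-Atg8, partners and background binders, is smaller, possibly much smaller, and needs measuring. To estimate it, I would process the same amount of beads without extract, subtract that peptide yield from 2 µg and divide by four. Including the nanobody and trypsin sequences in the search would give a rough cross-check from their share of the signal. Even that figure describes recovered peptides, since incomplete digestion and desalting losses separate it from the protein originally captured.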